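A hasty reader of a malaria parasite reporter assay credits a candidate gene-activating domain with all the signal that a drug switches off. But the drug also releases TetR, the protein holding the domain on DNA, and TetR alone can drive the reporter, for unknown reasons. Removing a whole molecule cannot tell you which part was working.

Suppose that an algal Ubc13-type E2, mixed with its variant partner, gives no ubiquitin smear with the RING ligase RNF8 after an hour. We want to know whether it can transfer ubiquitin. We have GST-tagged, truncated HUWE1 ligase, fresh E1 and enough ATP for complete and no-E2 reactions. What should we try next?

The available control again takes away an entire molecule, so anything that molecule does will be assigned to its expected function.

- The fusion protein corresponds to the E2.
- The candidate domain corresponds to the catalytic cysteine.
- Adding drug corresponds to omitting E2.
- TetR alone corresponds to an E2 lacking only that cysteine.

Switching ligases could thus make an inactive E2 look active. Though the evidence is thin, truncated GST-HUWE1 can produce a smear with an unchargeable E2 variant while the no-E2 lane stays clean.

Since such a smear cannot establish transfer, begin with charging. Leave out the ligase and the partner, which can deplete the charged form. After up to ten minutes with E1, ubiquitin and Mg-ATP, seek a reduction-sensitive band about 8.5 kDa above the E2. Then repeat the RING assay with and without the partner, looking for monoubiquitination and free chains before declaring inactivity. In any ligase assay, especially with HUWE1, include an equal amount of folded cysteine-to-alanine E2. Claim transfer only when the wild type charges and makes products that the mutant cannot.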